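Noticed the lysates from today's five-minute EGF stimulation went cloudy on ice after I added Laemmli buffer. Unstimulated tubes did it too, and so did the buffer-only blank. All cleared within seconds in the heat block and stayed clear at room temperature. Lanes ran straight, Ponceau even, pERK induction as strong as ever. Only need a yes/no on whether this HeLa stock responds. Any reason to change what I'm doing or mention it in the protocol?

No, there's nothing to change, and yes, this HeLa stock responds to EGF. The cloudiness was almost certainly SDS coming out of solution in the cold. The buffer-only blank shows it didn't come from the cells, and it cleared on warming just as SDS does. Straight lanes, even Ponceau and strong pERK induction confirm it did no harm.

It doesn't need a protocol entry, though if it might worry someone new, you could add: "SDS may precipitate on ice; warm until clear and mix before loading."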